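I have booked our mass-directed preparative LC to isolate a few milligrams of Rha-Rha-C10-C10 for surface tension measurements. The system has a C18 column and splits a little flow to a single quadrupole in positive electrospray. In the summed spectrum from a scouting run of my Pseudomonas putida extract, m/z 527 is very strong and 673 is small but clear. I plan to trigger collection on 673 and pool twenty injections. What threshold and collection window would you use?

First find out whether 673 has a peak of its own. Electrospray appears able to add rhamnose to mono-rhamnolipids, so your trigger could fill every tube with Rha-C10-C10. Reanalyzing those tubes could then produce the same misleading ion.

1. Extract 527.3 and 673.4 from the scouting run and overlay them. Repeat with a smaller load if the peaks are broad. Summing spectra hides the timing you need.

2. Look for a distinct 673 peak, normally ahead of the main 527 peak. That is your collection candidate.

3. If 673 only follows the apex and outline of a dominant 527 peak, provisionally regard the material as mono-rhamnolipid. Being heavier does not make 673 the parent. See whether other congeners behave alike and whether the coelution persists on an analytical column.

4. Inject mono- and di-rhamnolipid standards separately. They must resolve for the retention test to work. Watch for 673 under the pure mono-rhamnolipid at a similar source concentration. Real di-rhamnolipid can also fragment to 527, so intensity cannot decide this, and how often instruments add sugar is unknown.

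5. If you lack standards, collect that peak for HSQC. A single anomeric correlation around 4.6–4.8 ppm and 99–100 ppm indicates one rhamnose, though NMR may miss a trace component.

6. Use dilution only as corroboration, since in principle it suppresses an ion made from two molecules disproportionately. A gentler cone voltage could preserve both true parents and artifacts.

7. Obtain MS/MS of the accepted compound on another instrument. Losing 170.131 Da identifies a terminal saturated C10 unit, and subtraction gives the other chain. Accurate mass and sugar losses will not authenticate 673.

8. Record the identity as putative unless a standard or NMR supports it, noting the coeluting partner as a probable source artifact.

If a separate peak exists, restrict collection to its retention window and set the threshold above the local noise. Otherwise, postpone the twenty injections and find another supply.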